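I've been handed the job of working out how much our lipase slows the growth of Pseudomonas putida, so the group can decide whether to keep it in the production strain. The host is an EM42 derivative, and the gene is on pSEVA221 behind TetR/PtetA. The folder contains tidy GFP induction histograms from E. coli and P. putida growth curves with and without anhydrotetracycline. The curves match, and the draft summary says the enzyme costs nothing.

That conclusion needs the untreated culture to be off, and my only evidence for that comes from another species. For this cassette and plasmid in our lineage, I should expect around 1-fold induction, with nearly full expression in both flasks. Low copy number is no reassurance. Matching curves could simply mean both cultures pay the same cost.

I shouldn't declare the switch broken yet, either. I know of no independent retest of this behavior, and labs get varied, sometimes strong, induction in P. putida from other Tet designs, including ones labeled TetR/PtetA.

So I'll confirm that the GFP plasmid has our exact cassette and backbone, then run it in both hosts beside empty vector. I'll take cytometry samples at zero, one and two hours, with and without 0.5 µM inducer. My readout is (induced median − empty median)/(uninduced median − empty median).

If I see superimposed bright peaks and a value near one, the existing curves can't reveal the burden. I'll then compare the lipase strain's growth with an empty-vector strain's. The summary waits until then.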